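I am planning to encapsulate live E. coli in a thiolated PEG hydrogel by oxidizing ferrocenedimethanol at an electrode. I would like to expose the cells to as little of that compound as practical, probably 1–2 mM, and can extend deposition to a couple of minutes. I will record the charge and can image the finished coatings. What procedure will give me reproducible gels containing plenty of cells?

Begin at 5 mM, and treat anything lower as a candidate to test. In your proposed range, ferrocenedimethanol passes charge but traps few E. coli within two minutes. Extending the run until the charge equals that at 5 mM still leaves far fewer cells. The cells might reduce the oxidized mediator or hinder crosslinking directly, but neither explanation is established.

Split one cell suspension between two PEG mixtures, one with 5 mM mediator and one with your preferred amount. Use an identical interval from loading to deposition, since settling changes how many cells get caught. Run both to the same charge, rinse, and measure thickness and trapped-cell signal in confocal stacks. To see gel that holds no cells, give 0.1% of the PEG a contrasting fluorescent label.

The minimum useful concentration is unknown, so let those images decide. If the lower concentration equals 5 mM on both measures, keep it. If it is much worse, raise the mediator concentration, and only then use time to set the thickness.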